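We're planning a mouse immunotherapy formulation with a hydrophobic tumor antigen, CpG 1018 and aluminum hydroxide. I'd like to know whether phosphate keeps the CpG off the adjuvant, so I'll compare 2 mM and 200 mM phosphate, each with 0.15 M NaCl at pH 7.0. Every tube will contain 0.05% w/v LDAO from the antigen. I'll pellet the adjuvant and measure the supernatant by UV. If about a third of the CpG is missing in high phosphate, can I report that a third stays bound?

That reading alone wouldn't show it. In low-phosphate saline, 0.05% LDAO pulls CpG 1018 out of solution with no adjuvant in the tube, and at pH 7.0 there is no visible precipitate to warn you. Your assay can't tell that loss from adsorption. The usual aluminum-free control won't expose it either, since it holds the same detergent. In 200 mM phosphate, detergent loss and real adsorption are both possible contributors to partial depletion.

Here is how I would proceed.

1. Total the LDAO from all your stocks, so that you test the true final concentration.
2. Put your main effort into a recovery comparison, because the detergent effect isn't the same in every lab's hands. In each of your two buffers, make replicate aluminum-free CpG tubes with and without that amount of LDAO.
3. Incubate and centrifuge them as you would real samples, then read the supernatants at 260 nm against matched blanks. A decrease with LDAO that exceeds replicate scatter means the assay is affected in that buffer.
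4. Cut the LDAO to the least your antigen needs. As a guide, 0.004% leaves CpG alone, at 0.6 mg/mL, fully dissolved overnight at 2–8 °C in the low-phosphate saline.
5. Confirm recovery with the tumor antigen present and aluminum absent, using blanks that contain the antigen. With protein in the tube, some loss may remain even at 0.001–0.004%.
6. If it does remain, try leaving LDAO out of a small preparation, and check that the antigen stays in solution.
7. Once recovery is complete, run the adjuvant tubes alongside a detergent-free reference. For each buffer, percent bound is 100 × (1 − supernatant absorbance with aluminum/absorbance without it).

Draw your conclusion about phosphate from that last run.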